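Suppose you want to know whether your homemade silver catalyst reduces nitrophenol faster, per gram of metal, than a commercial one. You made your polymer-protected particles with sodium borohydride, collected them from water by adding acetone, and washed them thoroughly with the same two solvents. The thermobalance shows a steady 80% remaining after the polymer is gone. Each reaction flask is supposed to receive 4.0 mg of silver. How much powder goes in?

Many of you will say 5.0 mg, but that is only the minimum. Your reductant turned into sodium borate, and acetone can precipitate it alongside the particles, wash after wash. On the thermobalance it gives up its water and then sits there, being weighed as though it were metal. You could put in roughly a sixth less silver than you intended and conclude that your catalyst is the poorer one. We have little evidence on how large the error usually is, so you must check your own material.

Here is how. Weigh some powder, digest it in nitric acid, and determine silver by plasma emission spectroscopy. Express that as a fraction of the powder you weighed, then divide 4.0 mg by it. If the fraction were 0.70, you would need 5.7 mg. Use the same fraction when calculating rate per gram of silver.

If the assay matches the residue, your first answer stands. If it is lower, look for boron and sodium. You can remove borate by ultrafiltration with plain water, but assay again afterward.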